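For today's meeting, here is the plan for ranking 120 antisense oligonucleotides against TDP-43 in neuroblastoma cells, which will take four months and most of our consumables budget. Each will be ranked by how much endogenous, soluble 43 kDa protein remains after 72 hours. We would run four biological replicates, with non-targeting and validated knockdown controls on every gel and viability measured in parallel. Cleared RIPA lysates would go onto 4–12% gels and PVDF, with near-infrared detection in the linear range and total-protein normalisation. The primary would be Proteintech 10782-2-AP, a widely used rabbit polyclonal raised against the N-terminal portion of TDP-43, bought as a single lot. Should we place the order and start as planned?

With four months and most of the budget at stake, the thing to examine is whether a weaker 43 kDa band will really mean that an oligonucleotide has lowered TDP-43. The most plausible alternative is that the protein has moved. Stress can make TDP-43 insoluble, and phosphorothioate oligonucleotides, if that is your chemistry, can bind RNA-binding proteins and redistribute them. A troublesome sequence might therefore send protein into the discarded pellet and look potent.

To distort the ranking, though, that shift would have to be large, differ between sequences and spare viability, all while rivalling true knockdown. Effects shared by the chemistry should appear in your non-targeting control, and overt toxicity will appear in the parallel assay. An occasional misleading hit remains possible, but transcript depletion is much the likelier explanation for a large loss, and soluble full-length protein is the quantity you have chosen to rank.

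The antibody could undermine everything if it recognised something else at the same size. Here I am relying on what I know of the reagent, which is that 10782-2-AP is well established for detecting endogenous human and mouse TDP-43 on blots. Your validated knockdown on every gel would also reveal a substantial band that refused to fall. Any fragments it recognises run separately from the full-length protein, and a single lot removes the main worry about using a polyclonal over several months.

TDP-43 regulates its own transcript, so cells may partly compensate for weaker oligonucleotides. That would be a real part of their performance, and it favours measuring protein as you propose. Likewise, slow turnover could limit depletion at 72 hours, but it applies to all candidates, and the positive control shows the available range. Variation across so many gels is handled by the shared controls, linear detection, total-protein normalisation and four biological replicates, although near ties will remain near ties.

I am confident that this will separate strong candidates from weak ones, and I see no gap that warrants changing it. Place the order and start as planned.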